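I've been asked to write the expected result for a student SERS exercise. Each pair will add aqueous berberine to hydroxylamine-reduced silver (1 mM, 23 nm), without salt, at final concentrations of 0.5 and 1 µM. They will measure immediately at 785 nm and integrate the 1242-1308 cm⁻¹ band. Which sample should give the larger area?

The natural answer is the more concentrated one. I hesitate because the substance being measured also builds the structure that reports it, and overdriving an assembly step can reduce its output. Berberine does this to silver: at 10-100 µM the signal is several times below its best, possibly because excess cation restabilises the particles.

But that reversal requires going past the optimum, which for this colloid without salt is near 1 µM. The exercise climbs to that value and stops, so both samples lie where more berberine helps.

I'll write that 1 µM should give the larger area. Students can add one volume of 10 or 20 µM stock to nineteen of colloid and compare the two bands as planned.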